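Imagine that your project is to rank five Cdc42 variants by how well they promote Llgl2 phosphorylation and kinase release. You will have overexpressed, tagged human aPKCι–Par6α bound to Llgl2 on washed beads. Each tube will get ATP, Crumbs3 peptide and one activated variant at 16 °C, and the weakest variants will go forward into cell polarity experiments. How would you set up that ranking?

First, you have to make release depend on Cdc42. On those beads, ATP alone dislodges most of the kinase within minutes, so even a useless variant looks good. Washing has likely removed ADP that was holding things up.

So preload with 10 μM ADP and 10 mM MgCl₂. Efficient release now takes the regulators as well. Add 100 μM each of ATP, GTPγS and Crumbs3 peptide, plus 1.4 μM variant, and follow release for 15 minutes. Rank your variants only when ATP alone leaves most kinase bound and your Q61L positive control drives it off.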